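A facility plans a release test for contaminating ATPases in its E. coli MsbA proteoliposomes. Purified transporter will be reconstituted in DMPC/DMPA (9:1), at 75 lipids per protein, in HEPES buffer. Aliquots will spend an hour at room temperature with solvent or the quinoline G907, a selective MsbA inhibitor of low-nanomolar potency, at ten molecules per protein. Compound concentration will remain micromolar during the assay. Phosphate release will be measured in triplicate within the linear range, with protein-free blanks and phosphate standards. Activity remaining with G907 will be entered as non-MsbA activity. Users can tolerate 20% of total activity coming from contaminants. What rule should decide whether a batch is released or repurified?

The phosphate measurement itself looks sound. Blanks cover spontaneous ATP hydrolysis and background phosphate, while standards and linear-range triplicates make the rates comparable. With tenfold excess compound at micromolar concentration, the protein cannot simply use up the inhibitor, and an hour is a reasonable time for binding.

The tempting rule is then to repurify whenever more than 20% of the activity remains. That assumes MsbA in these liposomes is as completely inhibited as MsbA in whatever preparation gave the low-nanomolar potency. G907 binds within the transmembrane region and works by trapping a particular conformation, so its effect can depend on the surrounding detergent or lipid. Here the protein is crowded into a short-chain, saturated bilayer that is near or below its phase transition at room temperature. Access to the pocket and the conformations available could both differ. Potency also says nothing about how much turnover persists at saturation, so excess compound doesn't guarantee complete inhibition.

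If pure MsbA retained, say, a third of its activity in this membrane, every batch would fail, and repurification would consume protein without curing anything. The error runs mainly one way, though. Since G907 is selective, the activity it removes belongs to MsbA, and what remains is an upper bound on contamination. A low residual is trustworthy, while a high one is ambiguous.

So release any batch whose residual is at or below 20%, allowing for assay error, but don't repurify on a higher value until a one-time calibration is done. Take MsbA through additional, independent purification until its specific activity and G907 response stop changing, testing it in exactly this lipid mixture and protocol. If that reference is almost fully inhibited, the simple 20% cutoff stands. If it retains a reproducible fraction f, estimate contamination as (r − f)/(1 − f), where r is the batch's residual fraction, and repurify only when that exceeds 0.20. If inhibition is too weak or variable to resolve that margin, G907 cannot serve as the release test in this formulation.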